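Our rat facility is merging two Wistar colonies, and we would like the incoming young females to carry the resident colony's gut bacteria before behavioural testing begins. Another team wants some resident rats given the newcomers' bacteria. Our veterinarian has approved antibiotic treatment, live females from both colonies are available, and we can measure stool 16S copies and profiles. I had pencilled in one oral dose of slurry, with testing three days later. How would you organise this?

I would pilot co-housing against gavage before booking any tests. Antibiotic-depleted Jackson mice resemble a Taconic cage mate after about one day, while faecal or caecal gavage takes about a week. Your schedule therefore risks testing animals with half-established communities. Those timings are from mice, so you must check them in rats.

1. Collect and sequence stool from untreated animals in both colonies.

2. Score each variant as log2(donor abundance/recipient abundance) + log2(donor prevalence/recipient prevalence), where prevalence is the fraction of animals carrying it. Decide beforehand how to handle zeros. Among variants with an adjusted differential-abundance P below 0.05, call those above 4 donor markers and those below −4 native markers.

3. Give the approved rat antibiotic course, followed by a day of plain water. Maintain untreated controls and an antibiotics-only group from each colony.

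4. In one arm, house each recipient continuously with a compatible, untreated, age-matched female donor, using a clean cage and autoclaved supplies. In the other, gavage on two consecutive days and allow at least a week.

5. Run both arms in both directions. Gavage can establish one colony's bacteria in the other yet achieve almost nothing in reverse, even after antibiotics. Do not count on co-housing to remove that barrier.

6. Sample after one and three days, then weekly until week four. Leave pairs together for two weeks, as persistence after shorter contact is unknown, and handle all groups alike.

7. Accept a transfer when donor-marker counts approach those of donors and few native markers remain. Check unweighted UniFrac distances to both concurrent untreated groups too, bearing in mind that a nonsignificant difference does not establish equivalence. Never pass animals on total 16S copies, which surviving bacteria can restore unaided.

8. Schedule testing separately for each direction that passes, and keep sampling during it in case the original community returns.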